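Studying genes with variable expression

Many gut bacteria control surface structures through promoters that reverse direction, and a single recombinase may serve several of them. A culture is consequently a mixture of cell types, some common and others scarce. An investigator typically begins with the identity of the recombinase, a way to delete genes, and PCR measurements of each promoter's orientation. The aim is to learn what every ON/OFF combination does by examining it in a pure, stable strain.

Deleting the recombinase provides stability but mostly captures the commonest combinations. Recovering one of frequency p with 95% probability requires ln(0.05)/ln(1 − p) independent clones, roughly 300 at 1%.

A more economical route is to restart inversion temporarily in a single markerless deletant. Introduce the expressed recombinase gene on a replicating, nonintegrating plasmid, which can relieve the natural bias. Maintain selection until PCR, compared with parent and wild type, shows ample amounts of both orientations at each promoter. Then passage parallel cultures without antibiotic and identify sensitive colonies. Each is fixed in the state it held when the enzyme was lost. Type them, sizing the screen from their observed frequencies, and purify several independent isolates per combination.

Verify loss of plasmid and gene, stability on passage, switch sequences, transcription at every locus, and settling behavior.

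Experience with this approach is confined to one recombinase in one species, so check the mixing by qPCR and expect unequal yields. Use allelic exchange when curing or recovery fails. Orientations will not hold if a second recombinase acts on the same sites.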